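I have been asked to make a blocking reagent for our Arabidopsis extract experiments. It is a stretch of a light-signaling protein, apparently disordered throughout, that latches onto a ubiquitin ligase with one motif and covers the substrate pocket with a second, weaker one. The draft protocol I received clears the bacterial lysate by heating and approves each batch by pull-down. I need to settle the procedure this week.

I should purify this cold, without heat or denaturants, and approve batches by displacement of a fluorescent probe from the substrate pocket. Local structure may align the two motifs and stay lost after cooling, while the anchor still delivers a convincing pull-down.

I will titrate the fragment, fit its competition constant, and check that it approaches the overall dissociation constant measured without washes. Evidence for such damage is narrow, so heating might be harmless here, but I will allow it only if heated material competes as well as a native batch.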